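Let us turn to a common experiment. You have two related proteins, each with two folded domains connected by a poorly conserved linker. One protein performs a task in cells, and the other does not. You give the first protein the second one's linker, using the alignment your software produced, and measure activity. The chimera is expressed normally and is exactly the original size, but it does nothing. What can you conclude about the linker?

If you write "the linker is essential," you may be mistaking a partial contribution for an absolute requirement. Suppose the downstream domain begins with a charged motif, and the donor's motif is one residue longer. An alignment without gaps pushes that extra residue into the linker columns. You copy it over, and now you have replaced the linker and lengthened a functional motif together. A single stray arginine can be enough to erase the remaining activity. Unchanged size offers you no protection.

Here is how to draw the boundaries. First, use structures or models to find the upstream domain's last equivalent residue, and start just after it. Second, identify the whole downstream motif in each parent independently. For a basic cluster, that means the entire run of lysines and arginines, wherever the database says the domain begins.

Third, and this is the heart of it, treat each motif as a unit. Line up their beginnings, line up their ends, and let a gap inside the shorter absorb the difference. Fourth, cut outside those units. Leave the donor just before its motif and enter the recipient at the first residue of its own. If the protein grows or shrinks, let it.

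Fifth, read through both finished junctions. You should find the recipient's motif, identical in sequence, length and charge, with no donor addition. Sixth, when a residue could plausibly belong to either side, make both constructs. Consider a neutral replacement too, which keeps the spacing while removing the charge.

Now assay them together with wild type at equal expression. The linker is responsible only as far as the defect persists across designs. Should someone else's swap behave differently, look at their exact junctions before anything else.

The evidence here comes from just one pair of transcription factors, and it leaves open whether charge or spacing is responsible. Your own variants must tell you how large the effect is.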